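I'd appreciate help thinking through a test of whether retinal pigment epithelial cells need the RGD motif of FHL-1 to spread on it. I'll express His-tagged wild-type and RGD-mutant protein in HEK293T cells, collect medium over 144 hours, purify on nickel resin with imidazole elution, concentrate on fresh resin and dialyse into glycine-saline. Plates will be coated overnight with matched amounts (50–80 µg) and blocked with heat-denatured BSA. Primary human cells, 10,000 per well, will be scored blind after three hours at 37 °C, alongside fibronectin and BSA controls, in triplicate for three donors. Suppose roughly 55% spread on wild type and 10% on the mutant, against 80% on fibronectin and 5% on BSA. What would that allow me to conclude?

Let's subtract the BSA background first. Wild type gives us 50 points of spreading and the mutant gives 5, so we lose about 90% of the specific response. What else could produce a drop that large?

We might think of endotoxin, since these cells can respond to it. But we are expressing both proteins in human cells, so there is no bacterial host to supply it, and any traces from shared buffers or resin should be similar in both preparations. It would have to be very unevenly distributed, persist through coating and blocking, and nearly abolish spreading within three hours. That is implausible here. Likewise, adhesive proteins carried over from the medium should accompany both preparations, and the mutant's 10% shows how little they contribute.

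Next we ask whether the mutant is misfolded or coats poorly. FHL-1 is a string of separately folded, disulphide-bonded domains, so a small substitution is unlikely to disrupt the whole protein or greatly change its adsorption. We would need a gross defect to explain a fall almost to background. Comparable secretion, a non-reducing gel and an ELISA on coated wells would be simple confirmation.

We can therefore conclude that these cells need the RGD motif for most of their spreading on immobilised FHL-1, consistent with recognition by an RGD-binding integrin. The remaining 10% versus 5% is too small to establish a second binding site, and naming the integrin would take blocking antibodies.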